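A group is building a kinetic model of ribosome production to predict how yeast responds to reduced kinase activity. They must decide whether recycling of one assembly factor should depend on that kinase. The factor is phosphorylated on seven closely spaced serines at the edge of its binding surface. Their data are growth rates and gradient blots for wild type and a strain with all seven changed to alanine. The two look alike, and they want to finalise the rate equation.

A hasty model would omit the kinase term and predict that recycling survives kinase loss, which these data cannot establish.

Consider how the blot arises. Let a be the effective loading rate of free factor, p the rate of phosphorylation-driven release, and u the rate of unassisted release. In a simple two-state description, loading balances release, so the bound fraction is f = a / (a + p + u).

The gradient thus sees only the sum of p and u. Removing the main kinase targets lowers p and raises f. Removing further serines may weaken binding and raise u. If the gain in u offsets the loss of p, f returns to normal, even though the wild type relies on phosphorylation. To estimate p, the group needs a mutant that leaves u nearly unchanged, and a partial mutant is the best candidate.

1. Select core sites by consensus, conservation and mapping, looking for three-residue spacing if the enzyme is casein kinase 1. Failing that, take the two halves and an overlapping central set.
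2. Build, in parallel, alanine versions of the core, its overlapping pairs, the core plus an adjacent serine, and the noncore sites. Add a core phosphomimetic.
3. Measure growth and f alongside wild type and the seven-site strain, with any viable deletion as a growth control.
4. Follow the highest f. Confirm delayed maturation, test for inhibition on overexpression, and look for relief by the mimic, which may fail. Sharpen weak effects with a mild defect in a neighbouring subunit that aids displacement.
5. Assay phosphorylation with purified kinase. If the seven-site mutant is less modified but healthier, test for increased u by salt extraction or kinase depletion.

Keep the kinase term if a subset shows a validated block. Otherwise, carry both models until depletion distinguishes them. The rise in u is a thinly evidenced explanation, so it should be measured before it is built into predictions.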